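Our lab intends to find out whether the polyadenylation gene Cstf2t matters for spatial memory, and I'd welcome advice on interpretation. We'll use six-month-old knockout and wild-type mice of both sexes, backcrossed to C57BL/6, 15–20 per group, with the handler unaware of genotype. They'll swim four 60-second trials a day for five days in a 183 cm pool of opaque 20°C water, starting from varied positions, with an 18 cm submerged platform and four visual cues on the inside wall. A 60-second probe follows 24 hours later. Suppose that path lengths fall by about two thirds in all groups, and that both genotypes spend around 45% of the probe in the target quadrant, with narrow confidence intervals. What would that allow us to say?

An 18 cm platform occupies about 1% of a 183 cm pool, and chance occupancy of a quadrant is 25%. Spending 45% there means about 27 seconds against 15 expected, a substantial preference that still leaves room for better or worse performance.

Poor eyesight could prevent mice from using the cues, but to mislead here it would have to create a genotype difference or conceal one. There is no difference to explain, and mice unable to see the cues would be unlikely to favour the correct quadrant from varied starts with the platform removed. Concealment would require a visual deficit to offset a memory advantage almost exactly, which is improbable, particularly on a normally sighted C57BL/6 background.

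Twenty training trials could also allow slower learners to catch up before the probe. Similar daily path-length curves would argue against that, although a subtler deficit on a harder task would remain possible.

The results would show that both genotypes learned the location and remembered it for 24 hours, so Cstf2t is not required for spatial learning and memory in this task at six months. The confidence interval for the genotype difference, reported for each sex, would limit the size of any missed effect. Longer retention, reversal learning and working memory would remain untested.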